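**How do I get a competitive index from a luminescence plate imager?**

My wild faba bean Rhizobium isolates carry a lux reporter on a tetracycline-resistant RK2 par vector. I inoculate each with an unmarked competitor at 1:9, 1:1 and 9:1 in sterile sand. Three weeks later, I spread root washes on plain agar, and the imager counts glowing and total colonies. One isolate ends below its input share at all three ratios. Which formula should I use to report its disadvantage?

Use [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are the isolate's final and initial shares. But first establish who the dark colonies are.

Some wild Rhizobium isolates readily lose RK2 par plasmids, including pJP2 derivatives. A quarter is a rough guide from limited evidence, so test each of yours. Your imager credits plasmid-free cells to the competitor, just as subtracting selective counts would. With retention r, equal competitors starting 1:1 give an apparent index of r/(2−r), or one third at half retention.

1. Grow each marked isolate alone for about 20 generations without antibiotic. Plate nonselectively and patch at least 100 colonies onto tetracycline, checking that light and resistance agree. Normal growth or stability in a lab strain is no substitute.
2. Measure retention the same way after three weeks alone on plants. This is the most important control, because culture values may not carry over. If r is near 1 here, no correction is needed.
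3. If there is loss, identify dark, sensitive colonies from the mixtures by strain-specific PCR or genomic fingerprinting. Patching cannot separate the two sources. Competing the isolate against its parent also mixes up loss with fitness cost.
4. If you cannot type colonies, approximate the isolate's count as glowing colonies divided by the plant r. Only then subtract from the total. Put corrected shares into the formula, allowing for any loss already present in the inoculum.
5. If loss is severe, repeat with a chromosomal marker validated against the parent.
6. Compare with nodule occupancy. Unmarked or patchy nodules on singly inoculated plants warn of loss. In mixtures, assign unmarked nodules to your isolate only if the competitor has its own stable stain marker and no other rhizobia are present, so yours would need typing. High occupancy with low root counts suggests loss, though colonisation and nodulation can truly differ.

Your isolate could be both unstable and weak, so report whatever disadvantage survives correction.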